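When soil fungal reads are summed into a "plant pathogen" guild, a treatment effect on that total can come mostly from one taxon, which need not attack your plant. In outdoor grass pots that also contain moss, clipping lowers the pathogen share mostly through one dominant sequence variant, assigned to a genus described as specific to mosses. Without that variant, neither the drop in pathogen share nor the accompanying rise in pathogen diversity is clear. Reading the total as pathogen pressure on the grass, and explaining it by induced defences, would therefore go beyond the evidence.

The guild label says only that a genus typically attacks some plant. This variant may live on the moss. It could instead live on the grass, or be mislabelled. Its host is unconfirmed, and why clipping lowers its share is unknown. It goes undetected in unplanted pots, but that cannot identify its host, because planted pots can also differ in shade, moisture and accompanying plants.

The pattern rests on sweet vernal grass in one soil, with a variant assigned to Eocronartium. Whether it extends to field plots, other plants or moss-free pots isn't established, so make these checks whenever you interpret a guild total.

1. List the guild's most abundant variants, and see which taxa respond to the treatment. Negative binomial models with false discovery rate correction are a workable way to test individual genera.

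2. Refit the abundance and diversity models without the dominant responding taxon, and report both versions. Compare effect sizes as well as P values, since losing significance does not show that an effect has vanished.

3. Check the leading taxa's identification and look up their known hosts, reading beyond the database's lifestyle label. Separate plausible pathogens of your plant, including generalists, from specialists on other hosts. Dominance alone never justifies dismissing a taxon.

4. Note which other plants, including mosses, grow in planted and unplanted pots. If the host is in doubt, the first thing to try is examining their tissues and your plant's separately for infection. Finding the fungus's DNA does not by itself show disease.

If the effect persists among plausible pathogens of your plant, mechanisms involving that plant are worth testing. If it fades without one taxon, report it as mostly that taxon's response, which still matters if the taxon is a known pathogen of your plant. If its host is uncertain or is reportedly another plant, look for infection before claiming or denying a change in pathogen pressure on yours.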